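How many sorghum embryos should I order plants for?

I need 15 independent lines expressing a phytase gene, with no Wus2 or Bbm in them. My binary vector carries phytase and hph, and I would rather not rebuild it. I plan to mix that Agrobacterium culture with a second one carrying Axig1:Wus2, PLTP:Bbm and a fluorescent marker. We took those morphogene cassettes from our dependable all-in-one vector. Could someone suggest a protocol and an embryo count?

Change the morphogene vector first, to one with the strong maize PLTP promoter driving both Wus2 and Bbm. Weak Axig1 suffices when the cell making WUS is the one that regenerates. Your desired cells receive only phytase and hph, so they depend on WUS from their neighbours. With Axig1 you could recover nothing, and PLTP on Bbm alone appears insufficient.

Then follow this procedure, known as altruistic transformation.

1. Use thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. Suspend each culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet.
2. Mix nine parts trait culture with one part morphogene culture. Infect 1.5–2 mm embryos for five minutes, including each culture alone as a control.
3. Co-cultivate for seven days in darkness at 24°C, then rest for seven days.
4. Mature on 20 mg/L hygromycin until shoots form, and root without selection.
5. Screen by PCR for phytase, hph and the morphogenes. Up to a fifth of regenerants may be escapes, and a third to a half of trait-positive plants may carry morphogenes. Discard both groups.
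6. Distinguish plants from the same embryo by adaptor-ligation PCR of T-DNA junctions, with a wild-type control to reveal background bands. Counting plants can overstate events more than twofold.

Divide the events needed by the rate of independent, morphogene-free events per embryo. Starting from 10%, you need 15 / 0.10 = 150 embryos, or 300 with a twofold margin for batch variation and poor expression. Your trait or genotype may yield less, so update the rate from your first batches.

Early fluorescence shows only delivery. If delivery is good but trait-bearing shoots never form, suspect inadequate Wus2 expression before adding embryos. The evidence blaming the promoter is thin, and you can check it by running otherwise identical Axig1 and PLTP vectors side by side.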